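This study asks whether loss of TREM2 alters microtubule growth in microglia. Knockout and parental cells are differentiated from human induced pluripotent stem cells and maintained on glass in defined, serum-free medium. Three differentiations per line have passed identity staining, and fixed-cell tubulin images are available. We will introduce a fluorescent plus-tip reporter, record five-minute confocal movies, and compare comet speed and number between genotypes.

Reporter delivery will use modified mRNA, a conventional choice for microglia that are difficult to transduce. That precaution can be needless in neonatal mouse shake-off cultures grown with serum. There, standard single-stranded AAV-DJ with a CBh promoter, at 5 × 10^4 genomes per cell, yields faint, even, trackable labeling by two days without a detectable inflammatory marker response. Laboratories differ in their success, so even that use needs a local check. Our cells are human and serum-free, which gives us no basis for expecting the same permissiveness. We will therefore proceed with mRNA.

A pilot will cover three mRNA amounts, inspected at intervals over the first two days. We will select the smallest amount and earliest time giving discrete comets in both lines. Inflammatory transcripts will be measured in untreated, reagent-only and transfected wells.

Movies will be tracked blind to genotype with fixed settings. Median speed and track count will be calculated per cell and summarized per differentiation, and genotype differences will be reported with confidence intervals.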